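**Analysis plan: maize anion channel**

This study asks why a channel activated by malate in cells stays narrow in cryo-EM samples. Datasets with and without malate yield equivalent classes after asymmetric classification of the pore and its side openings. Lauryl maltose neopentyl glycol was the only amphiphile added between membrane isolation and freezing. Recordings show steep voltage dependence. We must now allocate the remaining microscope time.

Concluding that malate has no structural effect would overreach, because these samples lack a bilayer and voltage. Matching structures can also arise when cholesteryl hemisuccinate enters side openings and occupies malate sites with its succinate, which would call for repurification. Our protein never encountered that additive, so we will proceed directly to membranes.

We will image nanodiscs with and without malate to test the bilayer's contribution, followed by polarized and unpolarized liposomes to test voltage. All datasets will receive the same pore-focused classification.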